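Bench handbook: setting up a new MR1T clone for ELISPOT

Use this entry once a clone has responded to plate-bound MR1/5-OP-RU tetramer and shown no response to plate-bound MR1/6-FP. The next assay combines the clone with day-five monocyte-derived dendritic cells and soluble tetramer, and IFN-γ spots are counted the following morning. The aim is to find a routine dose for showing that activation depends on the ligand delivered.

Revalidate MR1/6-FP at each dose with dendritic cells present, because high concentrations can stimulate despite a negative plate-bound result.

1. Dilute both tetramers identically from your highest dose down to 0.01 pM, so every test has a matched control.
2. Include both cell types without tetramer, since this defines background.
3. Graph 6-FP separately to expose any late upturn. Only one clone is known to show it, so locate any onset yourself.
4. Work where 6-FP matches background and 5-OP-RU gives clear, unsaturated counts, because going higher risks overstating specificity.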